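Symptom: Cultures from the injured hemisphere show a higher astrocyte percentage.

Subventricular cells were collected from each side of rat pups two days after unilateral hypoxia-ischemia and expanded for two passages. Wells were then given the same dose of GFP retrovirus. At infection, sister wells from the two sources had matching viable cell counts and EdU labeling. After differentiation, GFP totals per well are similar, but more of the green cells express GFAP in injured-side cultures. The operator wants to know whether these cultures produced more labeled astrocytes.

**Assessment:** The straightforward reading is sound. Percentages can mislead when retrovirus is injected into the ventricles soon after this injury. In that setting, dividing progenitors have been killed, fewer cells become labeled, and a rising share can reflect a shrinking total. Here, infection took place in wells containing equal numbers of dividing cells, and the final labeled totals also match. A higher astrocyte fraction therefore means more labeled astrocytes per well.

**Action:**

1. Image the same area in each well, with identical settings and coded plates.
2. Count GFP cells and score their GFAP staining, listing borderline cells separately. Confirm identity with a second astrocyte marker, since neural stem cells can also express GFAP.
3. Divide the astrocyte count by the GFP count, and average replicate wells.
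4. Compare the two sources by donor animal, and report percentages with counts.

No extra injured-side wells or yield correction are needed. State the conclusion for these cultures, because passaging selects cells and the result may not describe their behavior in the brain.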